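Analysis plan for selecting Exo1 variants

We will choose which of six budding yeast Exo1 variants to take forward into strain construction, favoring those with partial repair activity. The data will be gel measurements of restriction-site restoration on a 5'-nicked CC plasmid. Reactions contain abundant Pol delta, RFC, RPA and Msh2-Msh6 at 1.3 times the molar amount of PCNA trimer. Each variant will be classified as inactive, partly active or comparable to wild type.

Relative activity will be (variant − B)/(wild type − B), using mature product yields, where B is the reaction containing Msh2-Msh6 without nuclease. We expect B near zero because Msh2-Msh6 at this ratio suppresses Pol delta strand displacement through its PCNA interaction, without requiring mispair binding. Active Exo1 restores yield.

Polymerase-only product, identified by its slower, flap-bearing fragment, will be reported separately. Subtracting it would make partly active variants look dead and exclude our best candidates. We will verify suppression by checking that extra PCNA restores product without nuclease.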